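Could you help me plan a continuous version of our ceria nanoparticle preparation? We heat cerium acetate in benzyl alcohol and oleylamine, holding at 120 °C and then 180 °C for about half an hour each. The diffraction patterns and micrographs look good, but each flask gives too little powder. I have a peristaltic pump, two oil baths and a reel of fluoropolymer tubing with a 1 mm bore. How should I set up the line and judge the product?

Feed water alongside your mixture and let it boil in the coils. Pumped alone, the mixture clogs hot tubing. Steam appears to keep the channel clear by pushing the organic droplets forward while they go on reacting. Leave out a back-pressure regulator, because suppressing the boiling may remove that benefit.

1. Make about 0.05 M dried cerium acetate in benzyl alcohol and oleylamine, 7:3 by volume.
2. Pump this at 2 mL/min into an unheated T-fitting, with water entering at 1.5 mL/min.
3. Follow the fitting with 3 m of tubing at 120 °C, 3 m at 180 °C and 3 m for cooling. You need not reproduce your long holds.
4. Before starting, secure the open outlet in a vented receiver behind a shield in the fume hood.
5. Collect the yellow particles from the phase beneath the emulsion, and wash them with ethanol and cyclohexane.
6. Time a tracer through the line, and adjust coil length according to yield. The formula πr²L/Q, with inner radius r, length L and total flow Q, gives about 40 seconds per zone, but it fails once steam forms.
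7. Weigh several timed fractions to confirm steady output. Correct the masses by thermogravimetry, since about a fifth is water, ligand and carbonate.
8. Divide the corrected output by the theoretical rate, which is concentration times precursor flow times 172 g/mol, or 17.2 mg/min here.
9. Compare the powder with a flask sample by diffraction line broadening and electron microscopy.

Expect uniform, separate fluorite single crystals of the familiar shape but about twice the size, at roughly twenty times the production rate of a small batch. The role of steam is inferred, and pressure fluctuations, pressurized operation and long-term fouling are uncharacterized, so inspect the coils as you lengthen your runs.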